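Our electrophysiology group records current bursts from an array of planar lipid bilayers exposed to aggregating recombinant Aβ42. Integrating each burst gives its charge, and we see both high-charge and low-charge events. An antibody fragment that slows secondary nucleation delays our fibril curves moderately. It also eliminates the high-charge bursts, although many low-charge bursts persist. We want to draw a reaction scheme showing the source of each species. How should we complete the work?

Do not yet place the high-charge species on the secondary branch, even tentatively. Blocking fibril surfaces leaves primary production intact, so total loss alongside a moderate delay suggests that the fragment may neutralise existing oligomers. Your electrodes cannot distinguish a silenced oligomer from an absent one. The vanished species could be primary and the persistent one secondary.

1. Collect aliquots from early lag to plateau at several monomer concentrations. Compare treated and untreated reactions at their respective half-times.

2. Separate the populations. Build normalised charge histograms A and B from times when each dominates, then fit H(n,t) = a(t)A(n) + b(t)B(n), where n is charge per burst and a and b are burst counts. Inspect the residuals, and check that the shapes survive dilution until only 10–20% of bilayers respond within a fixed recording window.

3. Plot both counts against time alongside fibril mass M. Fit each population across all concentrations with dO/dt = k₁m^p + k₂m^q·M − k₃O. Here O is abundance, m is free monomer, p and q are reaction orders, and the terms represent primary formation, secondary formation and loss. Constrain m and M with the fibril curves. Look hardest at early times, where a secondary-dominated model underpredicts a primary product.

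4. Start a reaction with about 2% fibril seeds and verify that little lag remains. A secondary population should dominate, while a primary one should dwindle.

5. Substitute a chemically unrelated secondary-nucleation inhibitor, such as a small molecule. It should preferentially reduce the secondary population.

6. Mix the fragment with preformed aggregates containing both species and recount each. Selective loss demonstrates action after formation, although it proves neither binding nor disassembly.

Draw each arrow only when timing, seeding and the second inhibitor agree, and otherwise mark the origin as unresolved. The approach rests on vesicle measurements, so let your own tests decide the bilayer assignments. Electrically silent oligomers and minor routes may still be missed.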